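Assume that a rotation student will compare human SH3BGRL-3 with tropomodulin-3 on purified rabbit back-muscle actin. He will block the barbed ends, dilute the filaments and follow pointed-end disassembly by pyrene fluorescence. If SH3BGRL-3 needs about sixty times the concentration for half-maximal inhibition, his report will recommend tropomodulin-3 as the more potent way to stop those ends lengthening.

**1. Would his recommendation be right?**

No. On skeletal muscle actin, SH3BGRL-3 inhibits growth at concentrations roughly two orders of magnitude below those that slow disassembly. Tropomodulin-3 performs about equally in both directions, and SH3BGRL-3 beats it against growth.

**2. Which experiment is missing?**

He needs seeded elongation. He should incubate each protein, from low nanomolar concentrations upward, with 0.8 µM filamentous actin and 8 nM capping protein. He then adds 2 µM monomers (8% pyrene-labeled) in polymerization buffer and measures the initial rise in fluorescence.

**3. What belongs in his report?**

He should normalize rates to samples lacking test protein and give each protein two half-maximal doses, identified by assay. Neither directly measures affinity.

A classmate asks, "Why do the doses differ, and would the reason change what he does?"

The reason is unresolved. SH3BGRL-3 might obstruct arriving subunits without securing the last ones, or it might grip growing ends more tightly. Elongation measures the effect he wants in either case, so he should base his recommendation on that.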